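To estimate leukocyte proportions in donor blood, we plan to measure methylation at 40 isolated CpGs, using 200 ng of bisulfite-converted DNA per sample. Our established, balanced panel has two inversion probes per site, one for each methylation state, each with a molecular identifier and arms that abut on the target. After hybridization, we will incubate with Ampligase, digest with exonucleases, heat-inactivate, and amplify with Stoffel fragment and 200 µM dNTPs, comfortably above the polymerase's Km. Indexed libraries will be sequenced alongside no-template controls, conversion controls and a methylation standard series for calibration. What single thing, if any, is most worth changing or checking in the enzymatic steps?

The first step is to establish what each enzyme has to do. Because the probe arms abut on the target, hybridization leaves a nick with no gap to fill. Ampligase seals the matched probe into a circle, the exonucleases remove linear DNA, and the polymerase acts only afterwards, in PCR.

The dNTP concentration would deserve attention in a gap-fill reaction, where extension past the junction can displace the downstream arm and prevent ligation, although labs report mixed results on whether higher dNTP levels reduce capture. Here, polymerase and dNTPs arrive after the circles have closed, so 200 µM is simply an ordinary PCR concentration. The Stoffel fragment's lack of 5′ nuclease activity is harmless, and its lack of proofreading matters little when the methylation call rests on which probe was circularized. Uracil in the converted DNA is also no obstacle, since the template being amplified is the synthetic probe.

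Allele discrimination therefore falls to the ligase. Converted DNA can present a G:T mismatch, which ligases reject less well than most, so some cross-ligation is possible. However, the panel is established and balanced, and the standard series measures and calibrates any resulting compression of the methylation scale. The CpGs are isolated, so neighbouring methylation should not alter arm binding, and incomplete conversion has its own controls.

Incomplete digestion could let unligated probes generate background, but the no-template controls would expose this, while heat inactivation protects the PCR primers from residual exonuclease. Unequal amplification is largely removed by counting molecular identifiers. Finally, 200 ng corresponds to roughly 60,000 haploid genomes by mass. Even if only 1% yielded a counted circle, about 600 molecules per site would give a binomial standard error of at most two percentage points, before information is combined across 40 sites.

None of these risks is large enough, given the existing controls, to justify a change or an extra check in the enzymatic steps. The protocol can go ahead as written.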